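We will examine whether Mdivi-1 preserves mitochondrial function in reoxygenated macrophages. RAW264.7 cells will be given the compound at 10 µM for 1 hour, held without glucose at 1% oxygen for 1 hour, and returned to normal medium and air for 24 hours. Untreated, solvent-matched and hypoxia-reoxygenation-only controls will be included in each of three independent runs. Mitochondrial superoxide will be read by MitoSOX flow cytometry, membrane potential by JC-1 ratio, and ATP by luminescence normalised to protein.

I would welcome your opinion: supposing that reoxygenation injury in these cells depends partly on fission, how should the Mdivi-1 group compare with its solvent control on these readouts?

If fission contributes to the injury, restraining it should leave fewer fragmented, depolarised mitochondria, and your three readouts should improve together. I considered two things that could upset that.

The first is that Mdivi-1 also inhibits complex I, which could lower potential and ATP and alter superoxide independently of Drp1. To reverse your result, that inhibition would have to be substantial and still matter a day later. It is reversible and most evident at roughly 25 to 50 µM and above, whereas you are using 10 µM and then returning the cells to normal medium. I would not expect it to outweigh protection, although it does mean that a benefit would not itself prove a fission mechanism.

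The second is that one hour of deprivation is a fairly mild insult for these glycolytic cells, and 24 hours allows some recovery. Complete recovery would leave nothing to rescue. However, withdrawing glucose removes their main fallback under hypoxia, and your comparison of untreated with reoxygenated cells will show how much injury remains. This is more likely to limit the size of the effect than to change its direction.

On your supposition, I would expect the Mdivi-1 group to show lower MitoSOX fluorescence, a higher JC-1 red-to-green ratio and more ATP per milligram of protein than its reoxygenated solvent control. The rescue should be partial, with values moving towards those of untreated cells, while the solvent control should resemble hypoxia-reoxygenation alone. Your design is suitable for that comparison.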